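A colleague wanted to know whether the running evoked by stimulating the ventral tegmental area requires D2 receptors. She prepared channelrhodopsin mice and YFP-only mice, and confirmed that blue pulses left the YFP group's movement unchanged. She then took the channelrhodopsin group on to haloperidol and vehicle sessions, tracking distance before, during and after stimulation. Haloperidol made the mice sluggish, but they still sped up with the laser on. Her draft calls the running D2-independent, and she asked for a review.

The conclusion needs YFP mice that have also received haloperidol. Their earlier test shows only how undrugged animals respond to light. A drug can change that response, so a sluggish mouse may move during laser delivery without any opsin. The light-off periods cannot expose this, and a fully blocked effect could look intact.

I recommend testing both groups under haloperidol and vehicle, in counterbalanced order with a washout, matching light power and previous exposure. For each session, subtract baseline distance per minute from the light-on value. Check first whether haloperidol alters this change in YFP mice. Evidence for the artefact is narrow, so its size on this rig has to be measured.

Next, subtract the mean YFP change from the mean channelrhodopsin change within each treatment. The effect survives only if that difference under haloperidol is reliably positive. If both groups rise and the confidence interval is wide, the question stays open.

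Until then, the draft should say that locomotion rose under haloperidol, but a nonspecific response to light cannot be excluded.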